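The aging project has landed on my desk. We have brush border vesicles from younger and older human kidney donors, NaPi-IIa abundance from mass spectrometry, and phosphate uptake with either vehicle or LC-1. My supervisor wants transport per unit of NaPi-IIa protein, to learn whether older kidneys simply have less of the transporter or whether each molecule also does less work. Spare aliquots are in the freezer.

My denominator counts one protein, so my numerator must belong to that same protein. It is tempting to use the drop caused by LC-1, given its billing as a human NaPi-IIa inhibitor. But that drop includes NaPi-IIb and NaPi-IIc, which add something like 20–40 percentage points to the apparent share in human vesicles. In older adults, where NaPi-IIa carries only about 40%, I could double the activity per molecule and conceal a real decline.

So I need those spare aliquots and a selective compound, BAY-767. First I will titrate each inhibitor in the vesicles between 1 nM and 100 µM. I expect to work at 100 µM in the uptake solution, and neither will dissolve beyond that.

Then each donor gets parallel vehicle, BAY-767, and LC-1 treatments, with three NaCl and three KCl replicates apiece and 1% DMSO everywhere. Ten seconds at 25°C and pH 7.4 should keep uptake linear. The NaCl-minus-KCl differences will be V, S, and P, in that order.

What my supervisor needs is (V − S) divided by NaPi-IIa abundance, with both expressed per milligram of vesicle protein. I will also tabulate 100 × (V − S)/V for NaPi-IIa, 100 × (S − P)/V for NaPi-IIb/c, and 100 × P/V for non-SLC34 uptake, sorting individual donors by age and sex.

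What could still fool me? If BAY-767 never plateaus, NaPi-IIa may look falsely sluggish, and if it touches the related transporters, NaPi-IIa will look too active. Weak LC-1 block would swell the remainder. I will verify that V ≥ S ≥ P within error and that neither compound shifts sodium-dependent leucine uptake or sodium-independent phosphate uptake. A mouse control should put S almost on top of P.

I cannot distinguish IIb from IIc this way or call the remainder PiT-1 or PiT-2. My expectations also come from scarce, non-transplantable kidneys, so I will check our donor spread and confine the conclusion to vesicles.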